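In adherent bovine pulmonary artery endothelial cells, 15 minutes in hypertonic sucrose leaves fewer viable cells than NaCl at the same nominal (calculated) osmolality. Testing only one solute can therefore misjudge how much shrinkage cells tolerate, a limit that constrains cryoprotectant loading and removal. Results differ between labs, so check the size and direction of any gap in your own cells.

The cause is unknown. Viscous sucrose washes might strip cells, or concentrated sucrose might have a higher true osmolality than calculated.

One plate is enough for the check.

1. Prepare each solute in isotonic HEPES-buffered saline with calcium and magnesium, at your planned limit and one higher level. For 1500 mOsm/kg, first try adding about 375 g sucrose or 38 g NaCl per kilogram of water in the buffer. Match the solutions using an osmometer that covers this range.

2. Read replicate wells with a resazurin viability assay, then wash out the dye. Expose them to sucrose, NaCl or isotonic buffer for 15 minutes, then return them to isotonic buffer. Wash all wells identically, imaging before and after, because the assay cannot distinguish lost cells from dead ones.

3. Culture for 24 hours and read again. Calculate yield as each well's final-to-initial signal ratio divided by that of the isotonic controls.

If yields agree, one solute will do over that range, provided you keep measuring osmolality. If they differ and cells have washed off, repeat with gentler exchanges. If a gap remains in either direction, run both solutes from 500 to 4000 mOsm/kg in steps of 500.

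Choose a limit below the osmolality where yield falls appreciably. Dividing isotonic osmolality by this limit estimates the smallest allowed fraction of the cell's osmotically active volume, the part that can shrink. For these bovine cells, a nominal 1500 mOsm/kg, or 20% of that volume, is workable for glycerol loading and removal when toxicity and temperature are also managed. It is not known to be the best limit.

Whether the gap extends to other cells, other exposure times or sugars such as trehalose isn't established, so run the check there too. One series is enough when you add no solute, as in testing swelling by diluting buffer with water, or only need survival under your protocol's exact solution and handling.

Where the solutes disagree, set the limit from the more damaging one, and confirm it with the complete cryoprotectant protocol.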